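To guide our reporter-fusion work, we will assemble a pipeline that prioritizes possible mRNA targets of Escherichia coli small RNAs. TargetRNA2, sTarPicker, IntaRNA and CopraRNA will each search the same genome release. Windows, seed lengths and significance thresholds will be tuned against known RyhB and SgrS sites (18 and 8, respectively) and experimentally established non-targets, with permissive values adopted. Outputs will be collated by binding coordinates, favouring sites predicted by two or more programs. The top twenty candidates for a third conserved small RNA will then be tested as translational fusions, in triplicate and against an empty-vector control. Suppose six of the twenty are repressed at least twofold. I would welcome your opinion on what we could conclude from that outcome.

My first thought is about how the calibration set differs from the test case. The thresholds are fitted to just 26 sites from RyhB and SgrS, and the third RNA may pair differently. The programs also share assumptions about seeds and pairing energy, so their errors won't simply cancel when they agree. That would matter if I were quoting accuracy on the training sites, but here the candidates belong to a different RNA and are tested experimentally. Poor transfer would cost hits, and could not manufacture repression.

Then I ask what separates the expressing cells from the empty-vector cells, apart from pairing with the target. They make an abundant RNA that may occupy Hfq, slow growth or repress a regulator, and the empty vector cancels none of those effects. Could that produce six twofold drops? A general burden should pull most fusions down together, whereas fourteen fall short of the threshold. If those sit near their control values, a global effect is a poor explanation. Competition for Hfq would also more often relieve repression by other small RNAs than cause it. An indirect route remains plausible for an individual gene, but it is unlikely to explain most of a set chosen for predicted pairing, particularly if the fusions share a heterologous promoter.

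I would conclude that the pipeline produced a useful shortlist, with 30% of its top twenty responding in this assay and six good candidates for direct regulation. That rate describes this RNA and these top ranks. It doesn't tell me how many targets were missed or whether the consensus beats the best single program, and the other fourteen could include weak or condition-dependent targets. I would take the six forward, using seed mutations and compensatory changes in the mRNAs to establish direct pairing, and checking native transcripts or proteins for physiological relevance.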